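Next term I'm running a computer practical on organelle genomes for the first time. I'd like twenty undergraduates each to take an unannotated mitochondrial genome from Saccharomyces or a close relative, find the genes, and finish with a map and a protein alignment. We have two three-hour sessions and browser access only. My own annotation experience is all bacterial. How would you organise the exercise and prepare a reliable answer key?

I'd build the practical around the MFannot web server and use five published genomes, each annotated independently by four students who then compare results. Choose complete RefSeq records, such as S. cerevisiae, S. paradoxus, S. eubayanus, S. uvarum and Nakaseomyces glabratus, and hand out anonymised FASTA files.

The main departures from bacteria are the code and the introns. Translate with table 3, in which TGA encodes tryptophan, CTN threonine and ATA methionine. Run MFannot with table 4, though, because under table 3 it accepts ATA as a start and can extend genes into the AT-rich DNA upstream. COX1, COB and the large rRNA gene often contain introns, some with their own ORFs, so simple ORF calling misleads. Expect eight core proteins (Cox1, Cox2, Cox3, Cob, Atp6, Atp8, Atp9 and Var1), two rRNAs, about 24 tRNAs and the RNase P RNA, with no complex I genes.

In session one, spend 30 minutes demonstrating, then 30 on NCBI ORFfinder, comparing tables 1 and 3. Use the remainder for MFannot and BLAST checks, with each student verifying one intron-containing gene. MFannot's table 4 proteins will be wrong at CTN and ATA, so have students join the exons and translate them with table 3 in EMBOSS Transeq. In session two, allow an hour each for drawing maps in OGDRAW, aligning proteins in Clustal Omega, and discussion. Cox2 makes an easy first alignment, while Cox1 exposes missed exons.

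For the key, follow the same steps yourself and reconcile the result with each published record, since either can be wrong. Check that every spliced core CDS begins with ATG, translates without internal stops and aligns end to end with its reviewed S. cerevisiae UniProt protein, looking closely at N-termini, junctions and tiny exons. Cross-check tRNAs with tRNAscan-SE. Mark core genes strictly, but be lenient about rRNA ends and intronic ORFs, and accept rps3 for VAR1.

Rehearse everything on a classroom computer, especially getting annotations into the GenBank format that OGDRAW needs. Save the output of every stage, including map-ready files, so that a server queue or an unfinished first session strands nobody.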